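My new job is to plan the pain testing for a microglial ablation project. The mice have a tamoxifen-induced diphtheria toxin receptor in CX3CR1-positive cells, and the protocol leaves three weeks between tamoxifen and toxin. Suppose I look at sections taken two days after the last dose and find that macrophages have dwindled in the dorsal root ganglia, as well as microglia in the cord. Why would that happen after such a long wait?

I should not assume a dosing mistake, because toxin can deplete these macrophages despite the wait. The interval protects only populations that are replaced during it, such as blood monocytes. Long-lived recombined cells remain vulnerable. That is the likely explanation for the ganglia, although my sections alone would not show how long those cells had lived.

The consequence is that pain scores from the first two days could mix two losses. They might overstate the role of microglia, but I cannot assume the direction, since ganglion macrophages can both promote and resolve pain.

By day 3, ganglion numbers can be back near normal with spinal microglia still largely gone. What refills the ganglia is uncertain, and it could be inflammatory monocytes that behave differently.

I will therefore pencil in day 3 and compare days 2 and 3 with toxin-only controls, using Iba1 in dorsal horn and lumbar ganglia and F4/80 in paw skin. The behavioural animals will get the same stains. I will make a microglial claim only if both peripheral counts have recovered while microglia remain low.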